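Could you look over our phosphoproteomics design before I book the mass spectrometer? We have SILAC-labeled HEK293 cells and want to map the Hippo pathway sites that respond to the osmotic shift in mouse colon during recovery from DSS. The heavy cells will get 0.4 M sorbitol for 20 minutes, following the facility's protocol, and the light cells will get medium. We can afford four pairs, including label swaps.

Change the treatment to 0.1 M, keeping 20 minutes, because recovering colon gains only about 100 mOsm/kg. That mild stimulus reduces YAP phosphorylation and turns on its targets, requiring OXSR1 but seemingly not NLK. Doses of 0.2 M or higher push phosphorylation up, so your key heavy-to-light ratios could come out backward.

The mild effect has limited support, and reports from different labs conflict. Before booking, blot cells given 0, 0.05, 0.1, 0.2 and 0.4 M, and confirm that phospho-S127 falls relative to total YAP at 0.1 M.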